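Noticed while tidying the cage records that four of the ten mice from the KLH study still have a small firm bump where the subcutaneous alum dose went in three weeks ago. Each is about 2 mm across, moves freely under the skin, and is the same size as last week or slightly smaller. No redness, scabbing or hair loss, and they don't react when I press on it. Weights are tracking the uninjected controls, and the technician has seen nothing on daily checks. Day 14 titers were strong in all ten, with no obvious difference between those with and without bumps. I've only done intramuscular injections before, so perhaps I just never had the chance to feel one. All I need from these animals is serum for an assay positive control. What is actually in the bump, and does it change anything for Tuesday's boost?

It's almost certainly a normal alum granuloma: aluminum adjuvant and some KLH, surrounded by macrophages, other inflammatory cells and a thin fibrous capsule. They form in muscle too, where you can't feel them, and shrink over weeks to months.

Go ahead on Tuesday with the planned dose, using a fresh site such as the opposite flank. Note the bumps in the records and expect some new ones. Call the vet if one keeps growing, softens, ulcerates or becomes red or painful.

The serum will be fine. With titers already strong you could simply bleed now, but boosting and collecting 7 to 14 days later usually gives more antibody of higher affinity. Pool it and freeze small aliquots so your control stays consistent.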